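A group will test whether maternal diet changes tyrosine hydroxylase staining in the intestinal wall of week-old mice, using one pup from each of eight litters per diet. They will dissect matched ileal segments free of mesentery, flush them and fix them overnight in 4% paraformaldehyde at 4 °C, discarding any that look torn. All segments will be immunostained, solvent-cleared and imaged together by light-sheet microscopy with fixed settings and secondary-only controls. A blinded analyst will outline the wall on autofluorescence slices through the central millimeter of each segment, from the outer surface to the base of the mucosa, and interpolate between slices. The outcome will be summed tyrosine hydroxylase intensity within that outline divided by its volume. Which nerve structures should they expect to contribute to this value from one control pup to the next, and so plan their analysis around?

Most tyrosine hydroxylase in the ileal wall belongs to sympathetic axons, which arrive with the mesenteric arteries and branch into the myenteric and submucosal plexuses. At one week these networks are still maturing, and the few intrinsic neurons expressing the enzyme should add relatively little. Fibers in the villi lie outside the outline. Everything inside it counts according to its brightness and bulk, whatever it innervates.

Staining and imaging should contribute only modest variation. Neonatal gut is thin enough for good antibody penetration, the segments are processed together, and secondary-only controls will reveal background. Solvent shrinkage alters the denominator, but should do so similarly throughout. Dissection is less uniform, because pulling off mesentery can lift the delicate muscle coat and the myenteric plexus with it. Would anyone notice? Limited experimental evidence from cleared neonatal gut suggests something that anatomy alone would not, which is that the loss can be invisible by eye and barely detectable in slices. Exposed submucosa then passes for the outer surface, and the value probably falls. Bright incoming bundles can also remain against the wall, raising the value wherever the central millimeter happens to catch them.

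The group should therefore expect submucosal fibers, a myenteric plexus that may be partly missing, and an irregular share of entering bundles. The size of either error is uncertain, but with eight pups per diet they could hide or mimic an effect.

The blinded analyst should reconstruct each whole segment as a 3D surface from both channels and rotate it to find steps where the muscle ends. Measurement should be confined to intact wall carrying both plexuses, with bundles cut out by their course from outside, and segments with no intact wall should be rejected. Comparing trimmed and untrimmed values will show how much this mattered.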